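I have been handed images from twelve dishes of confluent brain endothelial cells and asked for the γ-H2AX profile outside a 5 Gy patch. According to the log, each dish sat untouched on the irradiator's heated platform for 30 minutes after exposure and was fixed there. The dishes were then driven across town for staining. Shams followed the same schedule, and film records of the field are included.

Calling these scores underestimates because of the drive would be a mistake. Movement matters when living cells are still relaying the bystander signal, since mixing probably dilutes the messengers that sustain it. These cells stayed still until they were fixed, so there was no relay left for the journey to disturb.

I will do the ordinary analysis. I will set the border from the film, bin nuclei by distance, calculate 100 × positive nuclei / total nuclei, and subtract the sham percentage. I can report that as the 30-minute profile, with no transport comparison or caveat.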